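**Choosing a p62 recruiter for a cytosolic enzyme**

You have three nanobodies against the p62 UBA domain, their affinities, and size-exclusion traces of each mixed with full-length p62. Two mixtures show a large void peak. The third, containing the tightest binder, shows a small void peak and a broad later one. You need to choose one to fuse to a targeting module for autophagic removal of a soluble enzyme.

**Likely problem:** Ranking by affinity could select the wrong recruiter. A UBA binder can dismantle p62 oligomers even though the polymerizing PB1 domain is intact. Capture requires closely packed LC3-interacting motifs, so dispersed p62 may work only when the cargo itself clusters it.

**Checks:**

1. Run p62 alone, the assembly-defective K7A/D69A mutant, and each nanobody alone.
2. Repeat the mixtures with binder in excess over subunits and free binder well above its dissociation constant. An unsaturated sample can look misleadingly intact.
3. Run gels across all fractions. Full-length p62 moving from the void toward the mutant's position indicates disassembly. Confirm by counting large particles with negative-stain electron microscopy.

**Remedy:** Choose a binder that leaves p62 assembled at saturation, even if it binds less tightly. Measure enzyme loss against a direct fusion of p62 to the targeting module, and verify dependence on p62 and ATG5. Keep any disruptive binder for dense cargo such as mitochondria.

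**Caution:** This behavior is known from one nanobody, and the cargo density needed is unknown.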